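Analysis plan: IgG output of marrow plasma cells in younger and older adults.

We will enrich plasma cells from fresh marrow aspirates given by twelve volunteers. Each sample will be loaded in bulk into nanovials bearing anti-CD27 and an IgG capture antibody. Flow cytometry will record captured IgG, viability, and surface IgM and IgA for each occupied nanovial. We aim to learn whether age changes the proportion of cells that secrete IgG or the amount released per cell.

Both endpoints require that a nanovial's IgG come from its own occupant. Chilling alone cannot ensure this, because residual secretion into the shared loading liquid permanently labels non-secretors.

Each chilled suspension will therefore receive unconjugated anti-IgG at 25 µg/mL before it touches the nanovials. This blocker will stay present for the hour of loading on ice. We will remove it with two cold rinses on a 20 µm strainer before warming, since it would otherwise compete for genuine signal. Secretion will run for 30 minutes at 37 °C in blocker-free medium. Longer capture could saturate the nanovials and conceal an age difference.

The dose rests on limited evidence, so a pilot will load cells with and without blocker. We will proceed if IgM- and IgA-positive cells move toward the level of unexposed nanovials while the bright population is preserved.

For each donor, we will report the fraction above the 90th percentile of these internal negatives and that fraction's median intensity. By definition, this cutoff also passes 10% of the negatives.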